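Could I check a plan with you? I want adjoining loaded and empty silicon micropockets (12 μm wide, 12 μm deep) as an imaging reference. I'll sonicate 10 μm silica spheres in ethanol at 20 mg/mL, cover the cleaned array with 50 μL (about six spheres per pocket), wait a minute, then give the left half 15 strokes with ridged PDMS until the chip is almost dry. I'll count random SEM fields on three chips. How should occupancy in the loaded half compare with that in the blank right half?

The comparison depends on what happens to the right half while it sits under the drop. By a rough Stokes estimate, 10 μm silica sinks through ethanol at 60 μm per second. Your drop will probably be a millimetre deep or less, so nearly all the spheres reach the surface during the one-minute wait, on both halves. A 10 μm sphere fits a wetted 12 μm pocket without being pushed, and once inside it is sheltered from flow.

How much filling that gives depends on the pitch. If openings cover a fifth of the surface, six spheres per pocket means roughly one landing over each opening. Even allowing for rim collisions and jamming, that suggests occupancy in the tens of percent, whereas even a few percent would spoil an empty reference.

Drying could add to this, since the receding meniscus can drag spheres into pockets. It can also gather them into surface clumps, so its contribution will be patchy, and preventing evaporation wouldn't stop the settling. Rubbing gives spheres repeated chances to enter and clears the excess.

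I would therefore expect the left half to be fuller and more uniform, but the right half to be partly loaded and littered with spheres. The exact gap needs measuring. For a true blank, seal the right half with a flat PDMS slab before adding the suspension, keep it covered through rubbing, drying and removal of loose spheres, and then confirm by SEM that it is empty, especially near the boundary.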